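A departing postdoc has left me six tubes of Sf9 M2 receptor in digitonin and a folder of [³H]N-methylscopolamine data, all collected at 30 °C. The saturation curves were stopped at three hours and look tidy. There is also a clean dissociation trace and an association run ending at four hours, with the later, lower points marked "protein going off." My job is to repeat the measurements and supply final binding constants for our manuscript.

Above all, I must extend that association run to 21 hours and see where the decline ends. Four hours cannot distinguish dying protein from binding that is still settling. With this preparation I expect a maximum at roughly 20 minutes and a steady, nonzero level from hour 9 onward. That pattern suggests sites slowly adopting lower affinity. The clean dissociation trace can't exclude it, so counting five half-lives is no protection.

I'll use 1, 10, and 100 nM, with closely spaced samples for an hour and more at 3, 6, 9, 15, and 21 hours. Then I'll fit B(t) = P + A·exp(−k_slow·t) − (P + A)·exp(−k_fast·t), leaving the plateau P free. Fixing it at zero would build in the denaturation story. The old fractional overestimate is approximately (A/P)·exp(−k_slow·t) at t = 3 hours.

If all three traces flatten, I'll redo saturation at 15 hours and check it against their endpoints, expecting Kd around 10 nM. A labile subset could mimic this, so I'll also see whether late saturating label recovers the lost binding.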